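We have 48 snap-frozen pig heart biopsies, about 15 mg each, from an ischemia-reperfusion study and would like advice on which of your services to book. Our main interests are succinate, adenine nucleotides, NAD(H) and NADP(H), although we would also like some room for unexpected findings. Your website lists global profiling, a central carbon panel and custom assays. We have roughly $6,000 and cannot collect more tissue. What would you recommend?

I'd book the central carbon panel for all 48 biopsies, with a custom extraction to preserve NAD(H) and NADP(H). Targeted measurement suits your main questions, whereas routine global profiling gives relative abundances and often loses the reduced cofactors. Those losses may differ between groups, which could make even the direction of an NADP change wrong. Your budget allows $125 per biopsy, so ask us for a quote confirming coverage, calibration curves and labeled internal standards. If the panel omits the cofactors, add them as a custom assay on the same extract.

Each 15 mg biopsy should be enough for a single extraction, divided into aliquots. Request frozen pulverization, extraction in cold acidic acetonitrile/methanol/water, prompt neutralization and same-day analysis without drying. Have recovery checked first on two or three pieces of non-study heart, so that no irreplaceable tissue goes into method development. Ideally, include both ischemic and normal tissue to confirm that recovery is similar.

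For unexpected findings, reserve an aliquot at −80 °C and spend what remains on global profiling, even if it covers only a balanced subset. If money is tight, postpone that step, since most of those metabolites keep better than NADH and NADPH.

Ship the biopsies on dry ice without thawing or subdividing them, and include group assignments so we can randomize batches. Please also send the time from excision to freezing, because even seconds of extra ischemia shift adenine nucleotides and NADH, and succinate soon follows.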